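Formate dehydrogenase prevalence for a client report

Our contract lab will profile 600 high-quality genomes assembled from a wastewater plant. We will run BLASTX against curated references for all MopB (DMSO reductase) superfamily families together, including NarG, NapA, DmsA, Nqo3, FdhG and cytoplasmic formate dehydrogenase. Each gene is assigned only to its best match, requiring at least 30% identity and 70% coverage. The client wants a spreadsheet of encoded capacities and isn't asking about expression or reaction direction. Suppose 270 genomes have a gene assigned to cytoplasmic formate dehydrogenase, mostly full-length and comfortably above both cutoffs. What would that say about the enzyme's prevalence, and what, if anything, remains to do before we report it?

The raw figure is 270 of 600, or 45%. That is plausible in wastewater, where formate is a common metabolite, but it measures how many genomes carry a gene whose nearest reference is a cytoplasmic formate dehydrogenase. Converting it into an encoded capacity requires that nearest reference to predict function.

Several possible errors are already controlled. Searching all families together prevents ordinary NarG, NapA or Nqo3 genes from being counted merely because their proper reference was absent. Full-length matches exclude hits confined to a shared iron-sulfur domain, and high-quality genomes limit losses from incompleteness. Expression and reaction direction do not affect a claim about gene content.

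The remaining weakness is that a best-match search has no category for uncharacterized relatives. The MopB superfamily includes proteins that resemble cytoplasmic formate dehydrogenases along their whole length but lack the formate-reactive site, including subunits of other electron-transfer complexes. Such proteins can pass both cutoffs comfortably and receive this label because nothing closer is available. Raising the identity threshold would discard divergent true enzymes without reliably removing them.

The active site offers a more direct distinction. True formate dehydrogenases of this family carry a cysteine or selenocysteine metal ligand, an adjacent histidine and a conserved downstream arginine. These positions can be read from one alignment of the existing sequences at little cost. Selenocysteine is encoded by TGA, so an apparent stop at the ligand position is compatible with a functional gene.

Treat 45% as the prevalence of candidates, with a real but unquantified risk of overstating the enzyme. Before reporting, align the translated hits with characterized formate dehydrogenases and retain those with the catalytic cysteine or selenocysteine, histidine and arginine, accepting TGA at the selenocysteine position. Report genomes with a passing gene as encoding predicted cytoplasmic formate dehydrogenase, and label the remaining hits as related proteins of unknown function.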